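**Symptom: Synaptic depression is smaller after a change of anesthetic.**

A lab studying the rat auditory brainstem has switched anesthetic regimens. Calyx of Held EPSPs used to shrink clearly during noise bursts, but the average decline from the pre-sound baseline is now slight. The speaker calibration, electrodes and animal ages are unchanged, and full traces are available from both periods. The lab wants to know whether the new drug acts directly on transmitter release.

Check spontaneous firing before crediting a direct drug action. If cells now fire faster in silence, their synapses may start out depressed, so sound has less left to remove. For every cell, plot the ratio of late-burst to baseline EPSP slope against spontaneous rate. Compare regimens at similar spontaneous and evoked rates, concentrating on cells below about 20 Hz. If both follow one curve, altered firing could explain the change. That cutoff is borrowed from limited mouse evidence, so check it with pilot recordings in rats under each anesthetic.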